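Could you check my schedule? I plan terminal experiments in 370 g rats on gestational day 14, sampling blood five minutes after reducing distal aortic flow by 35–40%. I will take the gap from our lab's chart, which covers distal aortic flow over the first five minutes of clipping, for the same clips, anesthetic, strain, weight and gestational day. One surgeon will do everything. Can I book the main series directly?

Most people would worry about variation between surgeons, but you have only one.

I would look instead at the borrowed setting, since a calibration read long after an intervention can include recovery and understate the first blow. This is probably part of why the customary 0.23 mm clip is associated with a 40% reduction, although it cuts aortic flow by about 85% on placement. The starting gap for your target is nearer 0.43 mm.

For that error to arise, time must pass between the moment you care about and the moment of calibration. Your chart leaves no such interval, and it describes the same quantity in the same vessel. Choose its gap for 35–40%, book the main series, and sample at five minutes as planned.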